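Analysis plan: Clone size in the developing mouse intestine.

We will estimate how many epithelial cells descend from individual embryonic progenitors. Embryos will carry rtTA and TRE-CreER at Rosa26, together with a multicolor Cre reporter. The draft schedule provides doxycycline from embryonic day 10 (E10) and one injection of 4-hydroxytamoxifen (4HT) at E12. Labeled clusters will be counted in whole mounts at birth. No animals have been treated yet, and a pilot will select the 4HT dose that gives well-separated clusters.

The Tet-responsive promoter would sit idle until E10, by which time it may have lost inducibility, probably through epigenetic silencing. Higher 4HT doses would not compensate. We will therefore start doxycycline at E3, counted from the plug, and continue through E13, leaving 4HT at E12.

The E2–E4 starting window comes from retina and is unverified in intestine. We will first compare E3 and E10 starts at one 4HT dose, with doxycycline-only controls, and then titrate 4HT on the better schedule. Clusters will not automatically count as single recombination events, because neighboring cells may share inherited inducibility.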